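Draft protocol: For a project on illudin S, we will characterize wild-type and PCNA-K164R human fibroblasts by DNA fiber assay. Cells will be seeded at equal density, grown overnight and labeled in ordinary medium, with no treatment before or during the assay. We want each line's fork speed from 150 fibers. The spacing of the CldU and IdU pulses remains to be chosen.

Comments: Pulse spacing matters whenever a response is still building, because an early reading understates it. Illudin S does this for hours after washout, probably owing to slow activation. Treated cells need CldU beforehand and three drug-free hours before IdU, even though the tracks separate.

That problem requires an exposure, however, and these cells receive none. There is no developing effect to wait for, so use consecutive pulses.

1. Label with 25 µM CldU for 30 minutes.
2. Wash and immediately add 250 µM IdU for 30 minutes.
3. Wash with cold PBS and harvest.
4. Measure IdU segments adjoining CldU, and divide their length by the pulse time.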